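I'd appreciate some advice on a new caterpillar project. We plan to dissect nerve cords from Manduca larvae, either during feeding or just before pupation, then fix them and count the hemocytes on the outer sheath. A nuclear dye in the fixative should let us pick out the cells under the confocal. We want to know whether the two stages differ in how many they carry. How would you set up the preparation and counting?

Find out first whether rinsing changes your comparison. In fixed fruit fly wing discs, three or four gentle washes take most hemocytes off wildtype discs but leave more on discs undergoing cell competition, and longer washing thins those too. Not every lab sees the same thing, and nerve cords may behave differently, so I'd run this small test.

Fix both stages in one batch, and make sure you can distinguish hemocytes from sheath nuclei without antibodies. Set some cords aside unwashed. Give others four gentle washes, ten gentle washes or four vigorous ones, at 10 minutes apiece. Count cells per unit of sheath area and take the ratio between stages for each treatment.

If gentle washing moves that ratio, the stages may hold cells unequally, so repeat with new larvae. If it barely moves, washing isn't making the contrast. If only rough handling erases a difference, suspect force.

Then stick to one fixation and rinse routine. Use the unwashed cords for the total carried, and put the washed counts next to them as a measure of what stays attached.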